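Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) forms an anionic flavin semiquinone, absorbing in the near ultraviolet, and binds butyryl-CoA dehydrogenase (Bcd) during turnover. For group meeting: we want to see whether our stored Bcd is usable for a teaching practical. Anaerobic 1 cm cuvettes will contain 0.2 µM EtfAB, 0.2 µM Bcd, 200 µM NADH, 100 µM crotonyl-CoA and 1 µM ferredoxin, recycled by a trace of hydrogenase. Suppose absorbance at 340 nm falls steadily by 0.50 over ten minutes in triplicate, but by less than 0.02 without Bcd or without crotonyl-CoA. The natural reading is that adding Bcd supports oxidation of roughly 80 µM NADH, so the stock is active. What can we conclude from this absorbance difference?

The proposed reading requires that the absorbance loss comes from NADH, that the reagents can support that much oxidation, and that the reaction depends on catalysis by Bcd.

With an extinction coefficient of 6.22 mM⁻¹ cm⁻¹, a fall of 0.50 corresponds to 80 µM NADH, or at least 77 µM after subtracting background. The starting NADH absorbance of about 1.24 is within the normal working range.

The most specific concern is that the semiquinone also absorbs here, and Bcd binding could change its abundance. However, the two proteins supply only around 1 µM flavin at most. Even a generous extinction change of 15 mM⁻¹ cm⁻¹ would contribute just 0.015. Ferredoxin at 1 µM could add a hundredth or two, while the crotonyl-CoA double bond absorbs near 260 nm. Together these cannot explain a steady fall of 0.50.

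The quantities also fit. Bifurcation consumes two NADH per crotonyl-CoA, so about 40 µM of the available 100 µM would be reduced. Ferredoxin must cycle many times, which the hydrogenase provides for. The total amounts to roughly 400 NADH per Bcd, far beyond a single reduction of the added protein.

An oxygen leak or a contaminating NADH oxidase could consume NADH, but either should also act without crotonyl-CoA, where the change is below 0.02. The equally flat control without Bcd rules out appreciable activity from the other components alone. The coupling partners might limit the rate, so 8 µM per minute need not be the maximum this stock can deliver, but that does not affect its suitability for the practical.

If the results come out as described, the natural reading holds. The stored Bcd supports crotonyl-CoA-dependent oxidation of roughly 80 µM NADH in ten minutes, and it is active enough to use for teaching under these conditions.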